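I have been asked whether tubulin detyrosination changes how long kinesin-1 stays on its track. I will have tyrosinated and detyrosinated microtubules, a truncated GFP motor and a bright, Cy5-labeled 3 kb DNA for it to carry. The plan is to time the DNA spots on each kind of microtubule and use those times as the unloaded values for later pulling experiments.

I can't assume those times describe the motor alone. Free 3 kb DNA lengthens the runs of at least one truncated kinesin-1 by very roughly half, and I don't know whether that holds on both my tracks. I'll film GFP and Cy5 together, fit runs with and without DNA using one minimum duration, and bootstrap their ratio on each track. I'll judge detyrosination by comparing bare with bare and carrier with carrier. Unless the two groups match, I'll state every later force effect against both.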